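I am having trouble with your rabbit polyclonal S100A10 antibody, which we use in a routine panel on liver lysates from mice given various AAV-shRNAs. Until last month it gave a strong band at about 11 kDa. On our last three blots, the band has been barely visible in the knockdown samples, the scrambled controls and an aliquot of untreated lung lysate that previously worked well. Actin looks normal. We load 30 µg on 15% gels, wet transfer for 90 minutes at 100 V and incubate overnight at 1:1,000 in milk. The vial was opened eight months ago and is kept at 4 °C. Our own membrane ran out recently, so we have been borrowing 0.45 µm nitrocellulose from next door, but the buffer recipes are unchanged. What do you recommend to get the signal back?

The borrowed membrane is the likeliest cause, because an 11 kDa protein can pass through 0.45 µm nitrocellulose while actin is retained.

- Switch to 0.2 µm PVDF, prewetted in methanol, or 0.2 µm nitrocellulose.
- Transfer at 100 V for 30 to 45 minutes in cold buffer with 20% methanol and no SDS.
- To confirm, run your lung lysate on both pore sizes, with a 0.2 µm sheet behind the borrowed one. A band on that backing sheet shows blow-through.

If Ponceau shows good retention below 15 kDa but the signal stays weak, the antibody may have declined at 4 °C. Try a fresh 1:500 dilution with fresh lysate, then a new vial stored according to the datasheet. Please send us the lot number if it still fails.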